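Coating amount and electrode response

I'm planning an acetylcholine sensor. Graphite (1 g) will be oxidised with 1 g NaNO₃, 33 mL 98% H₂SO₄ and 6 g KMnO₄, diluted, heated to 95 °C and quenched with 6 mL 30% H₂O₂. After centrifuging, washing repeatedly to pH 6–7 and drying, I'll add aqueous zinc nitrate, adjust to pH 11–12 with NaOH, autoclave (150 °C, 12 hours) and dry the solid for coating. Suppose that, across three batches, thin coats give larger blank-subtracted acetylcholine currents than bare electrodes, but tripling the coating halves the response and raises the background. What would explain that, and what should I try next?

A thin coat adds accessible surface while keeping it close to both the solution and the electrode. In a thicker coat, the graphene sheets restack, acetylcholine has farther to diffuse, and poorly conducting zinc oxide adds resistance. The extra material still charges and discharges wherever electrolyte reaches it, so the background grows even as the useful signal falls.

Could residues from the graphite oxidation be responsible? They would have to survive in substantial amounts, but acidic peroxide converts permanganate and manganese dioxide to soluble Mn²⁺, which repeated washing removes along with nitrate and sulfate. Any traces make up the same fraction of thin and thick coats, so they are a poor explanation for the reversal.

The tripled coat is simply too thick, limiting transport and electron transfer while adding capacitance. Next, try roughly 0.25, 0.5, 1, 1.5 and 2 times your thin loading, keeping drop volume and drying constant, and choose the loading with the best reproducible ratio of blank-subtracted current to blank noise.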